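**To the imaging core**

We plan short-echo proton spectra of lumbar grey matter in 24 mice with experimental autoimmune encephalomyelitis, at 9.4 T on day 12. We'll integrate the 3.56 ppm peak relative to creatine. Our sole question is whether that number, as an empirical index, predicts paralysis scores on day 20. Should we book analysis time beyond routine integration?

**Reply**

You're measuring one peak in a crowded region, where unresolved compounds can pass under a single name. Brain western blots have this trouble when full-length amyloid precursor protein runs with its secreted form and is counted as secretion. In lumbar cord, glycine appears to dominate the peak conventionally called myo-inositol, so a rise doesn't demonstrate gliosis.

That error requires a claim about which molecule changed, however, and you're making none. The area predicts paralysis equally well or badly whatever it contains.

Routine integration is enough. Use the same limits for every mouse, keep the analyst blind to the scores, and report the rank correlation between the 3.56 ppm ratio and day 20 score, with its confidence interval.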